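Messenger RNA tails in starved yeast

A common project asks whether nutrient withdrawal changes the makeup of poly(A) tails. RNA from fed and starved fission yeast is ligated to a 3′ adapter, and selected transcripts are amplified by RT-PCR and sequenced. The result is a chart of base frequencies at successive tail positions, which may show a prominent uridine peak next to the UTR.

Such a peak requires confirmation before it is explained. This procedure can yield roughly as much uridine as adenosine at the first position where other techniques detect little enrichment. Reprocessing cannot rule out a bias common to every read. Prepare ribodepleted RNA-seq libraries from the same cultures and collect a few dozen junction-spanning reads per transcript and condition. Compare the presence, proportion and location of non-A bases separately, and interpret the features on which the methods agree. Label a peak seen only in amplicons as possibly technical.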